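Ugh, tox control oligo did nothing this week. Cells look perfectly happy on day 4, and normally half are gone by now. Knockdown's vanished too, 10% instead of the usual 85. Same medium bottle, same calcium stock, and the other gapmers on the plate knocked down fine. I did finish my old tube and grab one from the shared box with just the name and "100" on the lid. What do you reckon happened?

My bet is the new tube. The other gapmers worked, so your cells and calcium delivery are fine, and losing both knockdown and toxicity suggests that very little active oligo went in.

1. It's probably more dilute than you assumed. The "100" could mean 100 nM, 100 µL or 100 ng/µL, which is only about 15 to 20 µM for a typical gapmer. If so, redose using the measured concentration.
2. It could be a different oligo under the same name, such as a mismatch control or a version with different chemistry. You'd need to trace the lot or replace it.
3. It may have degraded and need replacing, though that's less likely because phosphorothioate gapmers tolerate freezing and thawing well.

The quickest check is the NanoDrop. Thaw the tube fully, vortex, spin and read a 1 in 20 dilution against the same diluent. A true 100 µM stock of a 16 to 20-mer should give an A260 of roughly 0.7 to 1.1 at that dilution, normalised to a 1 cm path. Use the extinction coefficient on your original spec sheet for the exact figure. A much lower reading gives you your answer, while a normal one points to the wrong oligo or degradation, since absorbance won't reveal either. Ask who made the tube, too.

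For the next plate, get a traceable aliquot or order fresh today. Run it beside the shared tube at 0.3, 1 and 3 times your usual dose, with calcium-only wells and one of the working gapmers. Read knockdown at your usual time and viability on day 4. If only the fresh stock works, retire the shared tube. If both work, this week was probably a dosing slip, and if neither does, thaw earlier-passage cells.

This week's knockdown data for the other gapmers should be usable, but repeat the toxicity readout before calling any of them clean. When the new stock arrives, keep some aliquots in your own box.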